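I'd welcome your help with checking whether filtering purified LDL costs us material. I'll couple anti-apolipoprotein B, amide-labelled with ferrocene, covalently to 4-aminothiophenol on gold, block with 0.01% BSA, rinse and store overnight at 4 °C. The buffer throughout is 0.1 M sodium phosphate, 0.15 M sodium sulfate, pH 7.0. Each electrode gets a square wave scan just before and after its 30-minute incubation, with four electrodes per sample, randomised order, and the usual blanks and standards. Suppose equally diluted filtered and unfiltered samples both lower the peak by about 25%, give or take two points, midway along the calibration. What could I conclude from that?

Our peak reports how readily tethered ferrocene exchanges electrons and counterions, which bound LDL hinders. So if the filter had removed the LDL, could we still see a 25% fall?

Label decay or antibody loss could lower the peak. But we have covalent attachment, overnight equilibration, a neutral, chloride-free buffer and just two brief scans, so there is little opportunity to lose a quarter of the signal, and our blanks would show it. Material shed by the filter could also foul the surface, but it would have to replace almost exactly the signal of the missing LDL, which is an unlikely coincidence.

Saturation could make different concentrations look alike, but we are midway along the calibration, where substantial loss would give a smaller drop and complete loss would look like the blank.

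We can therefore conclude that filtering caused no detectable loss of LDL, measured as immunoreactive apolipoprotein B. To say how much loss could have gone unnoticed, we convert the two-point uncertainty through our calibration slope. It doesn't mean recovery within 2%, and on a logarithmic calibration it could correspond to tens of percent in concentration.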